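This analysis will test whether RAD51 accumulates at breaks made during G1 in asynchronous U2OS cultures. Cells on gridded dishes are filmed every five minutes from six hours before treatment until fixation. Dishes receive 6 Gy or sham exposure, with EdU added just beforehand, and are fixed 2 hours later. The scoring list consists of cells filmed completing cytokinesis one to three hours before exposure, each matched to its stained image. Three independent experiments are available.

The standard analysis compares foci in irradiated and sham G1 nuclei, and its weakness is that phase is normally assigned after fixation. Daughters of cells damaged in G2 or mitosis can then be mistaken for cells damaged in G1, unless division is blocked. Here every listed cell was seen to be born before exposure and was followed to the end. None can have inherited radiation damage, so the standard comparison will proceed without a nocodazole arm.

We will remove EdU-positive cells, which have entered S phase, and any cell whose track is ambiguous. A blinded observer will assess about 200 remaining nuclei per treatment per experiment using fixed thresholds. The main outcome is the proportion with RAD51 foci, supplemented by total focus area multiplied by mean focus intensity where foci overlap.

Each experiment will contribute one irradiated-minus-sham difference, and we will report the mean with its confidence interval. Neighboring EdU-positive cells will serve as the staining control. An increase will be read as recruitment within G1, without implying that recombination was completed.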